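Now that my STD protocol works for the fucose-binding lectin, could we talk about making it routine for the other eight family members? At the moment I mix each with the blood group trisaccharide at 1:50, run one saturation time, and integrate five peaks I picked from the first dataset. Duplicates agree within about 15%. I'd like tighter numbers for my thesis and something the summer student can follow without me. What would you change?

I'd replace the single saturation time with a build-up at 0.5, 1, 2, 3 and 5 seconds and compare normalized initial slopes, because raw STD also reflects relaxation, affinity and exchange rate. Integrate every resolved peak with one saved template, since other lectins may favor protons outside your five.

Before integrating, overlay each lectin's unfiltered off-resonance spectrum with the free trisaccharide's under matched conditions. Even at 1:50, exchange can broaden a contact residue until its STD vanishes, faking a different epitope. If particular peaks broaden severely, skip that lectin's percentages and report them as probable contacts, alongside those with clear STD.

For tighter numbers, rerun one tube. If it still varies by 15%, add scans and fix the baseline processing. Otherwise, preparation is the problem, so use one buffer batch, aliquoted ligand and freshly measured protein concentrations. Report three independent preparations.

Give the student a one-page protocol, a locked parameter set and your working lectin as a reference to reproduce first. Include ligand-only and methyl fucoside competition controls, and check any negative by ITC, because tight binders can give little STD.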